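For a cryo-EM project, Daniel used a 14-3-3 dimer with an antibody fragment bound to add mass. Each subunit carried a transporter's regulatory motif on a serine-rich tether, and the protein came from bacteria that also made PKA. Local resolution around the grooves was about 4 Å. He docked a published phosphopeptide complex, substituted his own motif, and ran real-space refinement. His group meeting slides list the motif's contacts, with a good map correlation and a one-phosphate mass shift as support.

Neither piece of support identifies the bound residue. The mass shift does not locate the phosphate, and at 4 Å a reversed backbone can correlate about as well as a forward one. PKA may modify a tether serine just ahead of the motif's arginines, which resembles a normal site when read backwards. That segment could then occupy the groove in reverse, whichever instrument produced the map.

Daniel's priority is to count residues outward from the folded domain. With the peptide deleted, he should follow the density from each subunit's conserved C-terminal tryptophan and note which end of the groove it enters. A residue n positions later lies at most about 3.5 × n Å away, measured between alpha carbons. A long gap rules out early serines, but only a continuous path too short for the motif argues against the intended one.

He should refine the surviving candidates identically in both directions, groove by groove, and call a tie ambiguous. Reversal is only sparsely documented, so his model may stand. A tether free of serine and threonine would show whether the density changes.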